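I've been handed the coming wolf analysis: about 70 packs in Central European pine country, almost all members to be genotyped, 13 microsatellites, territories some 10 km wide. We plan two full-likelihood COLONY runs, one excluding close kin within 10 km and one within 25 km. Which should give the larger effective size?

The runs differ only in how far a filter extends, and one goes well past the natural grouping. That changes both the number and the kind of individuals left, so reasoning from a single consequence may give the wrong sign.

Thinking only of siblings, I'd pick 25 km: fewer siblings, higher Ne. But in nearly complete wolf samples the wider cut can come out 35-45% lower. The mechanism is unknown and the support is one population, though one much like mine. I'll tentatively expect around 70 from the narrow run and the low forties from the wide one, which would understate our population.

I'll lead with 10 km because it fits the territories, add 5 and 15 km, and record every sample size. Then I'll check that choice against pack number, my rough stand-in for demographic Ne.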